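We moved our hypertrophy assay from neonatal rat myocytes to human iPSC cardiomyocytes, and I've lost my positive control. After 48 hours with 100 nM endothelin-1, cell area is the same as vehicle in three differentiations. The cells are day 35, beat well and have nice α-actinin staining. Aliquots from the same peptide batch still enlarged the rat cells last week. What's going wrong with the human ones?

Most likely your cells are responding, but area isn't showing it. Human iPSC cardiomyocytes can strongly induce hypertrophic genes with endothelin without gaining area, possibly because they are flat and structurally immature. The rat result clears your peptide, and day 35 cells are normally old enough to respond.

I'd also consider these causes, in order:

1. The vehicle cells are already fully spread. Serum and long periods after replating both raise baseline area. Replate, allow three to five days for recovery, and use serum-free medium for 48 hours before and throughout treatment. Leave out any T3, dexamethasone or IGF-1 during that time.

2. They have no room to grow. Neighbors set cell area in a confluent monolayer, so try 15,000 to 30,000 cells per cm² and measure several hundred α-actinin-positive cells per condition, using a whole-cell stain for boundaries.

3. Your line or differentiation protocol gives a weak endothelin response. This is less likely, but good beating and striations don't exclude it. Compare with another line or commercial cardiomyocytes known to respond.

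The quickest way to separate these is NPPB and NPPA qPCR after 18 to 24 hours with vehicle, 10 nM and 100 nM endothelin-1. A severalfold rise in NPPB means signaling works and the problem is the area readout. Alongside that, plate two densities in your current medium and a minimal serum-free one, each with and without endothelin, and measure area at 48 hours, refreshing the peptide at 24. Check α-actinin intensity too, which can rise modestly even if detected fiber area falls. If NPPB stays flat even in minimal medium, check EDNRA expression and try the second line.

If NPPB rises but area never does, keep endothelin as your positive control and make qPCR for both genes the main readout. ProBNP staining is useful support, but it can miss weaker agonists, so trust its negatives only if it reliably detects a moderate control such as 10 nM bryostatin-1. For staining, treat for 18 to 24 hours and add brefeldin A, around 5 to 10 µg/mL, for the last three so the peptide stays inside the cells. Should you need evidence of growth itself, measure the volume of dissociated cells with a Coulter counter, which avoids differences in spreading.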